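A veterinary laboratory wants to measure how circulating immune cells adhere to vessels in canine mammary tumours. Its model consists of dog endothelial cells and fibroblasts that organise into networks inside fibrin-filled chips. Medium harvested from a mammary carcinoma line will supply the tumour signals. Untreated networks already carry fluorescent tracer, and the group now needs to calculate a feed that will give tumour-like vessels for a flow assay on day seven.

An adhesion count arises only when a cell both reaches a vessel and sticks to it. The feed must therefore alter the endothelium while preserving a route through it.

Let f be the fraction of conditioned medium. Raising f strengthens tumour-associated marker expression, but also drives sprouting and widening when vessels should be stabilising. By about f = 1/2, the familiar equal mixture, delivery becomes unreliable. It follows that perfusion must set f, and the starting value is 1/3. That value has only qualitative support from a colorectal line, so these dog cells need a pilot around and below it.

For a feed volume V, use fV of conditioned medium and (1 − f)V of fresh medium. To avoid diluting the supplements, make the fresh portion 1/(1 − f) times normal strength. Thus 6 mL requires 2 mL conditioned medium plus 4 mL fresh medium with supplements at 1.5 times strength.

A fraction is meaningful only for a defined stock and schedule. Prepare the stock from about one million tumour cells in 20 mL over five days, and clear it. Give every chip complete medium for 24 hours, then drop added VEGF and FGF, matching the schedule behind the one-third value. Start the mixture at 48 hours and renew it every two days, or daily for very small reservirs. Each day, reverse flow and restore a head of about 10 mm, targeting a few micrometres per second through the gel.

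Withdrawal is not always necessary for unconditioned networks to perfuse, so the pilot should cross withdrawal and continued supplementation with the presence and absence of conditioning. Add matched cell-free medium to account for serum and base medium.

At about 168 hours, test with 70 kDa dextran before adding immune cells. Accept a condition giving wider, tortuous vessels with dependable flow. Lower f if tracer cannot cross or the gel detaches, but not merely for fragmentation around day five.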